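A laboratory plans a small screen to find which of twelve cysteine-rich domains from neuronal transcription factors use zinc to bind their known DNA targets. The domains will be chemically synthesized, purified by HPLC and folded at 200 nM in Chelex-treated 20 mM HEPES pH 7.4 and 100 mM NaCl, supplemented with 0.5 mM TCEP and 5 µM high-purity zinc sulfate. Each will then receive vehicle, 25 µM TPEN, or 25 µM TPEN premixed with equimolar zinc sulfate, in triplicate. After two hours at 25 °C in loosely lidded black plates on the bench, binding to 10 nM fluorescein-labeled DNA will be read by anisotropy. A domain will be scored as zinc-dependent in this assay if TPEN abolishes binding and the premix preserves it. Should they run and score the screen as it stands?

Let's start with whether TPEN can win the zinc. We have 25 µM chelator against 5 µM metal and only 0.2 µM domain, so even two sites per domain barely affect the balance. With TPEN's roughly femtomolar dissociation constant and 20 µM left unoccupied, free zinc falls below a femtomolar, well under the picomolar to nanomolar constants typical of these domains. An exceptionally tight or slowly exchanging site could hold on for two hours, particularly with DNA bound. That would limit what a negative means, but our rule only claims dependence in this assay.

Could the cysteines oxidize in a loosely lidded plate and mimic zinc loss? Assuming eight per domain, we have 1.6 µM thiol against 500 µM TCEP. Air can keep supplying oxygen, so the rate matters more than the starting excess, but we would have to lose nearly all the TCEP in two hours. It normally lasts far longer in HEPES, and Chelex treatment and clean zinc leave little catalytic copper or iron. TCEP also binds zinc too weakly to compete with a proper site.

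The premix could fail if it carried spare chelator. However, the original 5 µM zinc is still there, so the added zinc would have to fall short by nearly 20% before the domains were starved. Ordinary pipetting errors are a few percent. Residual acid from HPLC should be micromolar at this dilution, against 20 mM buffer. Modest evaporation affects all arms similarly, and anisotropy, being a ratio, is fairly insensitive to it.

Finally, will we see binding at all? With protein in twentyfold excess over DNA, a 200 nM dissociation constant gives about half occupancy. A much weaker or misfolded domain would show no binding in vehicle, so it would be uninformative and could not become a false positive.

I am confident we should run and score the screen as it stands.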